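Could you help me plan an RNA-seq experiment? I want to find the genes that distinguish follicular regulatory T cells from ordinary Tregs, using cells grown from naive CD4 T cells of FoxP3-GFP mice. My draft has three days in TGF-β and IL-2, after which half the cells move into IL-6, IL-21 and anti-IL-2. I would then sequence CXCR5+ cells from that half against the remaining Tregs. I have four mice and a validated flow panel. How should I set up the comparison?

Change how you grow the follicular arm first. IL-6 with IL-21 erodes culture-induced FoxP3, as does anti-IL-2, so you would mostly sequence CXCR5+FoxP3− cells. TGF-β given at activation induces both markers, and the cells' own IL-2 sustains FoxP3 while allowing CXCR5.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL. Seed 4×10⁴ naive cells per well in 200 µL complete RPMI.
2. Immediately add TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL for the cytokine and 10 µg/mL per antibody. Neither add nor neutralise IL-2.
3. Grow ordinary Tregs in parallel wells that also receive IL-2.
4. On day 3.5, sort CXCR5+GFP+ cells, expecting roughly 40% or more, and take CXCR5−GFP+ cells from the parallel wells.
5. Stain an aliquot for intracellular FoxP3, since GFP can outlast it.

Analyse the populations as pairs within each mouse, remembering that some differences will reflect IL-2 exposure. The expected yield comes from one laboratory, so pilot it, and verify your leading genes in freshly isolated Tfr cells.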